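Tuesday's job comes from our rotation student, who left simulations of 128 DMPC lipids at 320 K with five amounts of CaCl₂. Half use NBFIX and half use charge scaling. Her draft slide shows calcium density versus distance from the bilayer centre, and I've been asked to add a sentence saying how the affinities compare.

I can't write that sentence from depth alone. NBFIX can leave calcium hydrated inside the headgroup layer, giving a similar density with much less binding. I'll go back to the coordinates and find how many different ions per frame come within 0.325 nm of a phosphate or carbonyl oxygen. The new slide will show that mean, divided by 128, against bulk molarity, taken as 55.5 times the distant calcium-to-water ratio. Should we add phosphatidylserine later, I'll include its carboxylates and compare afresh, since NBFIX need not be the weaker binder there.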